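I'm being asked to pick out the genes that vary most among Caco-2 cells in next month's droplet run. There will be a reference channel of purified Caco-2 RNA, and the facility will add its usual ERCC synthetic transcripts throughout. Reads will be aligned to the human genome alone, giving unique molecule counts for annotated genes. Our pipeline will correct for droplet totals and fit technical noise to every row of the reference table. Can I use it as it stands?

A noise curve reflects whichever transcripts it is fitted to. In some droplet runs of uniform RNA, ERCCs scatter more than native genes, so fitting to them exaggerates technical noise. That varies from lab to lab, and I'd compare the two in our reference if ERCCs fed the fit.

But our alignment is human only, so no ERCC will enter the table or the droplet totals. The curve will rest on Caco-2 genes, with unequal totals already handled. I'll run the pipeline unchanged.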